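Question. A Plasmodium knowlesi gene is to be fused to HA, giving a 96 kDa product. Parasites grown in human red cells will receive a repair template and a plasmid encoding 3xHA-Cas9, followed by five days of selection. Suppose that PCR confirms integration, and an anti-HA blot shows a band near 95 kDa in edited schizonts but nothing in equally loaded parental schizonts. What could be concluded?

Model answer. The usual worry, that the antibody recognises a native parasite or red-cell protein, is answered by the blank parental lane.

However, the manipulation introduces two things that the detector can see, and only position tells them apart. If their signals coincide, both are credited to the expected one, and an untreated control cannot help because it lacks both. Likewise, in leaves engineered to make the drug precursor taxadiene, an enzyme added to boost yield raises a native compound with nearly the same chromatographic retention and main ions, mimicking a gain.

Here the second source is Cas9. In P. falciparum, 3xHA-Cas9 from pDC2-type plasmids can outlast brief selection, giving a band near 168 kDa and a presumed fragment near 95 kDa. In P. knowlesi this is only a suspicion, but it could make an undetectable target appear expressed.

We can conclude that the tag has integrated, while expression remains unproven. Repeat the blot on a long gel with a stage-matched line whose only HA protein is the same Cas9. Image the whole membrane, and require the 168 kDa band in that control, since otherwise it cannot reveal fragments. Accept a band that is absent from both controls. If bands overlap, use a target-specific antibody or a verified Cas9-free clone.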